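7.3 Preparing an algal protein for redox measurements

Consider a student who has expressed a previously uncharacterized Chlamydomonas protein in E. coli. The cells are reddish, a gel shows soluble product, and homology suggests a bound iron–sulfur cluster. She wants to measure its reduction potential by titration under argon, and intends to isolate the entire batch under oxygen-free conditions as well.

An oxygen-free measurement does not dictate an oxygen-free purification. Even paralogs differ: mouse ISCA2 tolerates anaerobic isolation, whereas tagged ISCA1 may precipitate yet survive in air. Reports are inconsistent, so each protein needs checking.

Divide one pellet between both atmospheres, holding buffers constant. Examine absorption spectra first, since a loaded protein may carry an oxygen-altered cluster. Disagreement makes anaerobic isolation the default. Agreement lets recovery of soluble holoprotein decide. When air alone succeeds, establish the cluster type independently, for example by Mössbauer spectroscopy of ⁵⁷Fe-labeled cells with and without induction.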